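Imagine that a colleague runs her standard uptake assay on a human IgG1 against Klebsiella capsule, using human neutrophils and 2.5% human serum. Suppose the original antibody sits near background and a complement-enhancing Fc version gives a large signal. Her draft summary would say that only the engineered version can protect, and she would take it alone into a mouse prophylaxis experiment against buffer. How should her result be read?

Her assay would show that the engineered version works better in dilute human serum, which is a good basis for selecting it. It would not show that the original is inactive in mice. A human IgG1 against pneumococcal capsule can look just as feeble in this assay, yet support uptake in mouse serum and protect mice. Whether a Klebsiella antibody behaves that way is an open question, and omitting the original would leave her unable to find out.

She should titrate both versions against her challenge strain in human serum and serum from the recipient mice. A reasonable start is 2.5% and one higher concentration, with identical human neutrophils and no-antibody, irrelevant-IgG and heat-inactivated controls. A smaller separation in raw fluorescence means planning for a smaller benefit in animals. A blank mouse-serum plate means checking that serum's complement, and does not justify discarding either antibody.

She should remove the claim about protection and add two groups of the original antibody, one at the engineered version's dose and one at three times that dose.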